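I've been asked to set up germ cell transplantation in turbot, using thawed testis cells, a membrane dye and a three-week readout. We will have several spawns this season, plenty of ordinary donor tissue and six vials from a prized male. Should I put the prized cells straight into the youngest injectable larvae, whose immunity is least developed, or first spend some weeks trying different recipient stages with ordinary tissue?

The first route assumes that because one obstacle grows with age, success must fall steadily with age. That holds only if nothing else important changes. In an animal rebuilding its body, the graft's destination may become hospitable later, and perhaps not for long, which would put the best date somewhere in the middle.

Senegalese sole behave that way. Thawed germ cells incorporate in about a quarter of larvae injected at the onset of metamorphosis, around day 10 and 5.2 mm at 22 °C, and less than half as often at clearly earlier or later stages. A short-lived receptiveness of the gonad might explain it. Turbot also metamorphose, so I suspect that the earliest larvae could waste my six vials and make the donor look poor. But the sole evidence is thin, and I can't borrow its day or length for another fish.

I'll take the second route. Using ordinary tissue, I'll inject larvae before metamorphosis, at its onset, near its end and afterwards, across several spawns, keeping dose and temperature constant. Each stage gets uninjected siblings to reveal background deaths and autofluorescence. At three weeks I'll record the fraction with labelled cells in the gonadal region, and survival separately. That should show whether turbot have a best stage, and only then will I thaw the prized vials.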